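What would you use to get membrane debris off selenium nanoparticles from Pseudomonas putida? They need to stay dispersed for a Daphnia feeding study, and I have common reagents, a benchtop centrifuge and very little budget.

I'd use a brief wash in dilute SDS followed by a sucrose cushion. Detergent dissolves the membranes, and selenium is dense enough to sink through sucrose that holds back most remaining debris. Try one aliquot first.

1. If intact cells remain, treat with 1 mg/mL lysozyme in 20 mM Tris, 1 mM EDTA, pH 8, for 30 minutes at 37°C, then sonicate or freeze and thaw three times.
2. Spin at about 10,000 × g for 10 minutes. Remove the supernatant and any pale, fluffy layer above the red pellet. Spin longer if the liquid is still orange.
3. Resuspend in 0.1% SDS in Tris and mix for 15 minutes at room temperature. Pellet again and resuspend in water.
4. Layer 0.5 mL over 1 mL of 50 to 60% w/v sucrose and spin at 12,000 to 16,000 × g for 30 to 45 minutes. Particles below about 100 nm may need considerably longer.
5. Wash the pellet four times in water, since SDS is toxic to Daphnia and sucrose feeds bacteria. Resuspend fully each time and store dark at 4°C, without freezing or drying.

Don't assume Triton X-100 is a gentler substitute. At 2% it can clump these particles, possibly by disturbing their lipid-rich coat. Detergent effects vary between preps, so compare your trial aliquot with one washed only in water, by DLS or overnight settling.

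If SDS causes clumping, skip it and run the cushion twice, which leaves more organic material but preserves the natural coat. If your centrifuge only reaches about 4,000 × g, omit the cushion and use longer spins, removing the pale layer each time. Avoid boiling SDS and strong alkali, which strip the coat proteins and may cause clumping.

Before the study, leave some at the test concentration in your Daphnia medium for 48 hours, because calcium and magnesium can aggregate particles that are stable in water. Check by DLS if available, or follow the absorbance near the surface, using a stronger suspension if necessary.

Also put a selenium-free culture through the same procedure and include it as a control. That will reveal any effect of leftover detergent or edible debris.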